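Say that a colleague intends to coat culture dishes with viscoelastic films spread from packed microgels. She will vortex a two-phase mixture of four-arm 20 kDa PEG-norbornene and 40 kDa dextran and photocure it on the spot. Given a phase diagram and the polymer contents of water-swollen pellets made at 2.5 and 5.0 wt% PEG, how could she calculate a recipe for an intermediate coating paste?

The usual calculation interpolates between PEG-rich tie-line endpoints, but pellet content does not follow those equilibrium compositions. Each measurement is polymer mass over wet pellet mass, and empirically this fraction, w, is linear in overall PEG, P.

Two readings, w₁ at 2.5% and w₂ at 5.0%, fix the slope at (w₂ − w₁)/2.5. Rearranging gives

P = 2.5 + 2.5 × (target − w₁)/(w₂ − w₁).

Extended waiting before illumination can increase w. She should therefore mix at this P and cure after an unchanged, short interval, keeping her chemistry and packing the same.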